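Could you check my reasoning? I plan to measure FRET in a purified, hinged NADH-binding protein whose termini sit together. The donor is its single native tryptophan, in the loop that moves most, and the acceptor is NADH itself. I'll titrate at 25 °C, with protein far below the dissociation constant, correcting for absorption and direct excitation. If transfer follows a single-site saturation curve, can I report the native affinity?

A fluorophore in a moving loop makes me ask whether something has been added that could alter the molecule. Labels have properties of their own: mNeonGreen, for instance, forms spots in worm neurons, probably by aggregating. In sensor building, whole fluorescent proteins inserted into mobile loops probably hinder folding or closure, even where small dyes fit. That is one reason to screen circular permutants on the termini first, even adjacent ones.

All of this requires an attachment, however, and you have none. The tryptophan belongs to the protein, and the acceptor is its unmodified ligand. Run the titration as planned, fit the corrected signal against NADH concentration, and report the fitted dissociation constant as that of the native protein under your conditions.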